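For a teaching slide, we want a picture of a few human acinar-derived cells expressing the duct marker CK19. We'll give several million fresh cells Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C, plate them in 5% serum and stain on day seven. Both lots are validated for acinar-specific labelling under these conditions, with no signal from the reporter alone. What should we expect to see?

Stray labelling of existing duct cells would be the usual objection, but your validation answers it. That leaves the hours during which changeable material sits waiting to be marked. In any such interval, some of the original form disappears and escapes the count.

This will probably happen in your dishes. At 37°C, acinar cells start turning duct-like, and the amylase promoter weakens before some have made Cre. People who need a high yield therefore transduce overnight at 4°C, preserving the acinar state, and warm the cells afterwards.

You, however, need only a few examples out of millions, and are estimating no proportion. Missing some acinar descendants does not alter the ancestry of those that light up. Keep your warm incubation. Expect a minority of green cells, with CK19-positive ones among them, and photograph those.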